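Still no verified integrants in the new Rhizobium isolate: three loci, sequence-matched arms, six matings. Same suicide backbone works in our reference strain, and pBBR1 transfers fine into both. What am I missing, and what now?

My best bet is that integration is rarer than your selection can detect, so I'd move to a replicating donor. Three failed loci point to the host, and pBBR1 needs no recombination, so it can look fine despite a hundredfold drop in delivery.

Put spectinomycin resistance (check sensitivity) and sfGFP, flanked by FRT sites, between the arms on a pVS1 or pBBR1 backbone carrying sacB and a red chromoprotein. Replication gives recombination many generations to happen, and color exposes plasmid persistence. Grow about eight colonies overnight without antibiotics, then plate on spectinomycin with 10% sucrose. Restreak green colonies lacking red, confirm with primers outside the arms, and excise the cassette with Flp. This Agrobacterium method may not carry over, so try one locus first.

While cloning, run one quantitative mating into both strains with the suicide construct, pBBR1 carrying the same marker, and donor-only and recipient-only controls. Count colonies per recipient.

If pBBR1 transfer is much lower in the isolate, use young cells grown on TY to limit slime, mate overnight at 28 °C, scale up tenfold and plate everything. Check the genome for restriction systems, and remove predicted sites where you can.

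If the recipient-only plate grows, background may be burying your integrants. Retitrate the antibiotic or try neomycin or gentamicin in place of kanamycin. If donors survive, use a DAP auxotroph.

If transfer is comparable and the controls are clean, suspect inefficient recombination and lengthen the arms to 1.5 kb. Test existing candidates for the backbone and each junction, since a PCR spanning the whole plasmid can miss real integrants.

For simple loss of function, a base editor on pBBR1 bypasses recombination altogether.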